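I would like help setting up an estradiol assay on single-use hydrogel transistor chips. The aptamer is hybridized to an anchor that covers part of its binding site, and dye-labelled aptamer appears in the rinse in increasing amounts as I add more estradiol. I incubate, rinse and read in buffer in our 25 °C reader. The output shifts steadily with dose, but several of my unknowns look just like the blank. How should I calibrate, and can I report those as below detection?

An ordinary endpoint calibration will do. A blank-like reading needs special suspicion when an aptamer stays tethered and signals a neutral target by changing shape. At some temperatures, such an aptamer may already be in its binding shape and capture the target silently. Hybridized anchoring alone would not exclude that, but your aptamer leaves the gel in a dose-dependent way. You have a displacement sensor that demonstrably responds under your assay conditions, so proceed as follows.

1. Prepare a blank and six to eight standards spanning the expected range. Match their buffer and solvent content to the unknowns.
2. Use three fresh chips from one batch for each level. Released aptamer is washed away, so a used chip no longer has its original loading.
3. Record a stable baseline, incubate for a fixed time, rinse identically and read again at your usual reader setting. Timing matters most here, because release can continue throughout the incubation.
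4. Run about ten buffer-only chips to measure spontaneous strand loss and scatter. Subtract their mean shift from every result. Include chips carrying a nonbinding strand to check for effects of estradiol or solvent on the gel.
5. Plot the corrected shift against concentration and fit a monotonic curve, such as a four-parameter logistic. Confirm it with separately prepared low and high standards.
6. Estimate the detection limit as the concentration whose shift differs from the blank by three blank standard deviations.
7. Interpolate the unknowns, diluting and repeating any above the useful range. Spike a portion of each blank-like sample with a known amount of estradiol to check for interference from the sample itself.

If the spikes are recovered within your assay's tolerance, report those samples as below the detection limit, and state that limit alongside them.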